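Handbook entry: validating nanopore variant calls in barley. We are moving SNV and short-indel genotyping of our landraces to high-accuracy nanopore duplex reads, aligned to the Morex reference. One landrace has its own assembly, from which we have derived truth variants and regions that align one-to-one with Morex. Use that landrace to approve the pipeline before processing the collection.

1. Default to minimap2. Winnowmap2 equals it in humans, but expect lower F1 in divergent plants. Evidence is limited, so score both.
2. Do not rely on masks or mapping quality. Reads from sequence Morex lacks land confidently on repeats inside trusted regions, which can cost more accuracy than polyploidy.
3. Simulate 10-fold and 30-fold reads from the landrace assembly, so their origins are known.
4. Call variants twice, using all reads and then only those with over half their bases originating in one-to-one regions. Recovered precision that no longer falls with depth confirms mismapping.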